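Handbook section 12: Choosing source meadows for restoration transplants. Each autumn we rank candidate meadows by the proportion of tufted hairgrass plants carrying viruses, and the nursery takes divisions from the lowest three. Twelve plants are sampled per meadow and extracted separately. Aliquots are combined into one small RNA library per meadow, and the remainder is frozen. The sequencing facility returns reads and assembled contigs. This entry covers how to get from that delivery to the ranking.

1. List candidate viruses from every library's contigs and earlier local surveys, searching recent regional descriptions too. A virus obvious in one meadow may be hidden in another.
2. Map all libraries against all candidates, but do not rank on reads. Yield depends on host silencing as well as virus abundance, so twelve infected plants can produce an apparently clean library. Dividing another meadow's strong signal by twelve gives no detection limit.
3. Run RT-PCR for every candidate on every pool, **including those without viral reads**. This step matters most, because those meadows would otherwise be chosen first.
4. Check primers against the assemblies so that local variants amplify. Include positive and negative controls, sequence products to exclude host bands, and re-extract surprising positives to check for contamination.
5. Test all twelve frozen extracts from each RT-PCR-positive pool, since a positive pool establishes only one infection.
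6. Rank on positive plants divided by plants tested, with binomial intervals, because twelve plants separate meadows only coarsely. Leave meadows lacking RT-PCR unranked, with the number infected undetermined.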